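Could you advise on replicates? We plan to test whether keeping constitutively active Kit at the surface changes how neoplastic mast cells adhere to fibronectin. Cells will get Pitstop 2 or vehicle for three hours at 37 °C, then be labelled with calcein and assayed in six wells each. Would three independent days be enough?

The number depends on what you are replicating, and you are obstructing one pathway while measuring only an eventual effect. Cells can switch to another unnoticed. Activated dendritic cells given galactose instead of glucose, for instance, make up for lost glycolysis by respiring more.

Kit denied clathrin probably switches to raft uptake, and it can be substantially degraded within your three hours. You might reproducibly blame its location for the effects of its absence.

Experience differs among labs, so start with a pilot of four arms: vehicle, 50 µM Pitstop 2, 1 µg/mL filipin to block rafts, and both together. Stain for surface Kit and blot the mature 160 kDa band. If the combination retains Kit without loss, keep all four arms and set your replicate number from their day-to-day scatter.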